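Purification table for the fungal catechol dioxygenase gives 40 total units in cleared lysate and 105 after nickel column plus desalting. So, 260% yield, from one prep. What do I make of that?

Most likely the lysate assay underestimated your activity. Crude extract can contain inhibitors or compete for catechol, and its high absorbance at 260 nm can push the spectrophotometer out of its linear range. Check your lysis buffer too, since cOmplete EDTA-free protease inhibitor can suppress yeast catechol 1,2-dioxygenase and might affect yours. If the enzyme was made in a fungal host, downstream enzymes may also consume the muconate you are measuring. Real activation is possible too, particularly if iron was added during purification.

Check the arithmetic first, including dilution factors, path lengths and the volume after desalting. Then assay fresh, unfrozen lysate (stored lysate can lose activity overnight) and the purified pool side by side at three or four dilutions, using initial rates and keeping total absorbance below about 1.5. If calculated lysate units rise with dilution, you have inhibition or a saturated assay, and the plateau is your best estimate.

Also spike a known amount of purified enzyme into lysate. A combined rate below the sum of the separate rates confirms interference. If the rates add up and dilution changes nothing, suspect activation or a bad original reading. You can test product consumption by adding muconate to lysate and watching for falling absorbance.

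Next prep, keep a sample of every fraction, desalt a little lysate into the final buffer, and assay everything together that day. If you used the cocktail, lyse half the cells without it, since desalting may not reverse its effect. For now, report the measured units with a note that both yield and fold purification are probably inflated.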